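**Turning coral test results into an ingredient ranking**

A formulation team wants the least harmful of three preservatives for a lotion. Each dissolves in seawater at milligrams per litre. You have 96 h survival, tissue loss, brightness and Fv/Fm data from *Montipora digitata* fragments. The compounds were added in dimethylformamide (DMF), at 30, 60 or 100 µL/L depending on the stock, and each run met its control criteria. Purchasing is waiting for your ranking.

**Possible fault.** The runs may contain different amounts of unrecorded solvent stress. DMF can cause this species to push out its digestive threads, called mesenterial filaments, within 96 h at less than the accepted 100 µL/L. Your four measurements can remain normal even at fifteen times that limit, so passing controls do not settle the matter.

**Diagnosis.** Look for stereomicroscope scores of filament ejection and deep polyp retraction. If either was more frequent in solvent controls than in seawater controls, mark that run as potentially confounded. If nobody looked, treat the ranking as provisional. No numerical correction is available, because DMF's influence on other chemicals' toxicity is unknown.

**Remedy.** Repeat the exposures without DMF.

1. Saturate seawater with each preservative by stirring an excess in glass for 48 h or longer at test temperature.
2. Rest each mixture for at least an hour. Recover the central 80% with a glass pipette, leaving particles behind.
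3. Make seawater dilutions of this stock, spaced from a pilot. Bleaching can occur hundreds of times below lethal concentrations.
4. Assign six individually housed fragments to each group. Include plain seawater and a bleaching control of 38 µg/L copper.
5. Transfer fragments to new solutions at 48 h. Analyse new and used water, and shorten the interval if over 20% is lost.
6. Use mean measured concentrations whenever 100 × measured/nominal lies outside 80–120%.
7. Check negative controls against the proposed limits of no deaths, tissue loss in at most one fragment, starting Fv/Fm of at least 0.45, and bleaching of at most 30%. Scale brightness gain across the experiment as 100 × (value − minimum)/(maximum − minimum).
8. Rank each compound by its bleaching EC50 or LC50, whichever is lower.

**If a carrier is indispensable.** Use one DMF level throughout, about 6 µL/L or less, and score both behaviours in both controls. This guidance comes from one clone, and untreated fragments occasionally eject filaments too, so verify it in your colonies.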